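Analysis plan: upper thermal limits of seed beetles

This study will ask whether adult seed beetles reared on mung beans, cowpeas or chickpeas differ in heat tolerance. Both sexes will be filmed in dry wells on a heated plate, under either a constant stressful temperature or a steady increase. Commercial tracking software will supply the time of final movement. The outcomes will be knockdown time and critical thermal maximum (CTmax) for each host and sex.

Scoring bias will be estimated separately for the two assays, and neither estimate will be applied to the other. In male houseflies in submerged vials, automated last movement is early under constant heat but gives a high CTmax on ramps with the same threshold. A single validation can thus mislead even about direction. The causes are unresolved, and whether beetles, dry wells or this software behave alike must be checked.

Activity will be summed over 15-second intervals, the maximum signal from motionless beetles subtracted, and negative values replaced by zero. Because filtering does not ensure agreement, an observer will score some of the same recordings from every host, sex and assay. We will calculate automated minus manual values and test for a method effect and its interactions with host and sex.

Ramp endpoints well beyond the collapse of activity will be reviewed on video. Timing differences will be multiplied by the ramp rate to express them in degrees.

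Automated values will be used where the methods agree. A consistent offset will be reported, with groups compared only inside that assay. An offset that varies among groups will trigger full manual scoring of that assay.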